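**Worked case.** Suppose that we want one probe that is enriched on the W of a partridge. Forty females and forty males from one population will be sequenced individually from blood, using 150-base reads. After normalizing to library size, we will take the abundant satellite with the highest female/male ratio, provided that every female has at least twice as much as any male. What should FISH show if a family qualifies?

Blood might seem a poor source of DNA, but these are birds, whose red cells have nuclei.

The plan does infer a location from a genome-wide sum, and a sum can rise through a change in any of its parts. With one bird per sex, a large autosomal cluster in the female can pass for a W block, even when the excess runs to megabases. That error, however, needs individual variation to line up with sex by chance. An autosomal variant will not plausibly sort eighty birds from one population perfectly by sex. The ratio may still overlook other useful families, but we need only one.

Expect the qualifying family to be enriched on W, the only chromosome that females have and males lack. Choose it by ratio as planned, label it, and hybridize it to female and male spreads in the ordinary way.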